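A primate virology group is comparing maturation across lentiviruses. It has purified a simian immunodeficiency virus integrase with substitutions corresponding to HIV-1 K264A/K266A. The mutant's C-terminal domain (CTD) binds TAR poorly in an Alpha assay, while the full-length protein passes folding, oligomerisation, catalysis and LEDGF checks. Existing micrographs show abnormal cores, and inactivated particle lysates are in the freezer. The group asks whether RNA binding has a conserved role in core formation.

**Question 1. Why do the controls leave the cause uncertain?**

They do not test other partners of the altered surface. In HIV-1, the CTD residues that bind TAR also bind INI1/SMARCB1, and both K264A/K266A and R269A/K273A impair the two interactions about equally. LEDGF binds elsewhere, so it can bind normally when INI1 cannot. The K264A/K266A evidence comes only from isolated domains, and the simian protein needs its own test.

**Question 2. What should the group measure?**

The essential experiment compares INI1 and RNA binding directly. Purify His-SUMO-INI1 183–304, avoiding the poorly binding 183–265 fragment. Titrate wild-type GST-CTD against this protein and biotinylated TAR, then run parallel Alpha assays below saturation. Keep NaCl near 100 mM, because 500 mM weakens RNA binding while sparing INI1 binding.

Express each result as (mutant − background)/(wild type − background). Include HIV-1 W235F, which retains both interactions, and W235E, which loses both, normalised to their own wild type.

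Next, let each partner compete against the other for wild-type CTD and fit four-parameter dose-response curves. Similar IC50 values, with little competition from an unrelated stem-loop, support overlap, although they are not affinities. Finally, confirm by pull-down with full-length integrase, and immunoblot equal amounts of the stored particles for INI1.

**Question 3. What would each outcome allow the group to claim?**

The mutant is RNA-selective only if INI1 binding stays near wild type, judged against replicate variation and W235F. If both interactions fall, as the HIV-1 pattern predicts, the micrographs show that the shared surface matters without identifying the responsible partner. Other partners, such as SAP18, also remain possible. Assigning the defect to RNA would require independent evidence or a mutation that separates the functions, and none of the tested HIV-1 substitutions does so. Removing INI1 would not resolve the question, because in HIV-1 that itself impairs particle production.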